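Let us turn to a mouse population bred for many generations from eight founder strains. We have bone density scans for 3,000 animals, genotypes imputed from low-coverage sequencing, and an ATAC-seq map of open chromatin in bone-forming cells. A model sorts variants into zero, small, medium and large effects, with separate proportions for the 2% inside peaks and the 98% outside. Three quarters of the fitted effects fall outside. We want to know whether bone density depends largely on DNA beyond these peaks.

These data arise as founder chromosomes are passed down in long blocks, so each peak variant travels with many neighbours outside the peak. When its effect is weak, the phenotypes barely distinguish it from those neighbours, and a model such as BayesRC may credit one of them instead. Repeated across the genome, this can create an apparent polygenic background and understate enrichment, even if peaks contain every cause.

The leak can be slight, or it can account for most fitted effects. That range comes mainly from cattle simulations, so we must measure it for our mice.

Keep the actual genotypes and peak labels. Draw causal variants from peaks alone, add noise to match the heritability of bone density, and refit several replicates. Then place a growing share of causes outside peaks. Compare counts by class and effect size with the real table, and report every setting that fits. Should peaks alone reproduce it, our three quarters demonstrates no outside contribution, though one could still exist. Should little leak, take the outside signal seriously.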